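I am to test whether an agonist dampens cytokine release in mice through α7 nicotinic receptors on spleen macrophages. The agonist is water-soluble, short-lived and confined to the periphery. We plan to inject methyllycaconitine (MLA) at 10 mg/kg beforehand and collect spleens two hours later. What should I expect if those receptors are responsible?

An injected blocker makes me think about where it can go, since receptors that it cannot reach keep working and so appear uninvolved. MLA at this dose may occupy only about 16% of α7 receptors in the mouse brain, which makes failure to block a central effect inconclusive. Reports are mixed, so for a brain question I would check occupancy and consider NS-6740, which can reach about 98%.

MLA may well enter the brain poorly in these mice too. But my agonist doesn't go there, and the spleen lies outside the blood-brain barrier, so free brain receptors cannot carry its effect.

If the hypothesis is right, I expect the agonist to lower cytokine release and MLA to return it towards the MLA-only level. I'll run the usual vehicle, agonist, MLA and combination groups, keeping the blocker as planned.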